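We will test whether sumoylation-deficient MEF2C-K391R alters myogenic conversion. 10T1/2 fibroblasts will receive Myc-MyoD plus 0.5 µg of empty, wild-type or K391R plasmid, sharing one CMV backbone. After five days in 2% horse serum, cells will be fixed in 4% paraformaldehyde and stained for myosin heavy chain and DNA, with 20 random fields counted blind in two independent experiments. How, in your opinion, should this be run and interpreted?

More myosin-positive cells with K391R than with wild type would suggest that modification at K391 restrains MEF2C's cooperation with MyoD. The empty-vector group shows what MyoD achieves alone.

That reading could mislead if the mutant simply accumulated to a much higher level. However, the constructs share a promoter, backbone and DNA dose, and differ by one conservative substitution outside the DNA-binding and dimerisation domains. SUMO is not usually a degradation signal and typically occupies a small fraction of its target, so a large difference is unlikely. Any change in stability would also be a real consequence of the mutation, and a routine MEF2C blot of parallel wells would reveal it.

Use one MyoD master mix and matched cell densities, and score the fraction of nuclei in myosin-positive cells. Report each experiment separately, because fields are subsamples, and add a third before testing statistically.

The straightforward interpretation holds: a reproducible increase means K391R promotes conversion better than wild type, consistent with loss of SUMO-mediated repression.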